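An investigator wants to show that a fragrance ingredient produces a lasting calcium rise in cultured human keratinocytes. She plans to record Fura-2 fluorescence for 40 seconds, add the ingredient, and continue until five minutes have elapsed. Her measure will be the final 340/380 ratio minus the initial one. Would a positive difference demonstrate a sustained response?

Suppose the resting signals decline as A·exp(−pt) at 340 nm and B·exp(−qt) at 380 nm. Their ratio is

D(t) = (A/B)·exp[−(p − q)t] = a·exp(−bt).

It is constant only if p equals q. When q is larger, it climbs, giving a positive difference without any response. Fura-2 ratio drift is known in rat oviduct cultures, so she should check keratinocytes before drawing her conclusion.

If drift multiplies the true trace S, then R(t) = S(t)·D(t)/D(0), and therefore

S(t) = R(t)·D(0)/D(t).

This exponential form is an assumption, which makes it a first correction to try. She should record five unstimulated minutes, with and without background subtraction in the analysis. If negligible drift remains, her simple difference stands. Otherwise, she fits a and b to the whole-field ratio before addition only, since later frames could contain the very plateau she seeks. The same 40-second fit must predict the rest of the unstimulated recording. She should then claim a sustained rise only if corrected nonresponders stay flat and the plateau persists across the uncertainty in b.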